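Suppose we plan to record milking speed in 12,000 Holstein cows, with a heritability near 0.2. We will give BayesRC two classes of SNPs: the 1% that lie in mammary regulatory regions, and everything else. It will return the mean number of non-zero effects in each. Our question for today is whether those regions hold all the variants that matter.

You can't read that off the counts. In simulated cattle traits, BayesRC can put hundreds to thousands of mostly tiny effects outside a class holding every causal variant. So simulate several traits on these cows' genotypes, with the same heritability and sample size, plausible numbers and sizes of effects, and every causal variant in the mammary regions. Refit with identical settings and compare outside counts. If the simulations give far fewer, pursue your excess as possible missed signal. If they give about as many, report that the counts leave our question open.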